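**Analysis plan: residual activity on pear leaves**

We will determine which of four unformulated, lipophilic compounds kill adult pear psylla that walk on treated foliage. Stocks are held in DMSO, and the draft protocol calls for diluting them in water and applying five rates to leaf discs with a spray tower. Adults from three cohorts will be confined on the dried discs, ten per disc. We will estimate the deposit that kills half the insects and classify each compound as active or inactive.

The conventional analysis calls a compound inactive when its highest rate performs like the control, but that confuses poor delivery with low toxicity. Without surfactant, a lipophilic residue can appear harmless at many times an otherwise effective rate, probably because spreading and uptake on wax are poor. Curve fitting cannot repair this.

We will therefore amend the protocol before spraying. Primary estimates will come from dilutions in water containing 0.01% Tween-80, with DMSO held at 0.1% across all rates and controls. A parallel series without Tween will have its own control. Support for this surfactant level is narrow, so that pairing will check benefit and tolerance in pear psylla.

Intoxication and death will be recorded separately at 24, 48 and 72 hours, since residues may need two days to kill. Runs with vehicle mortality of 10% or more will be repeated. Treated mortality T will be adjusted for control mortality C as (T − C)/(1 − C), using proportions, before fitting.

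Activity confined to the Tween series will be reported as formulation-limited. Only failure in both series will prompt other solvents or higher rates. Every estimate will name its vehicle.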